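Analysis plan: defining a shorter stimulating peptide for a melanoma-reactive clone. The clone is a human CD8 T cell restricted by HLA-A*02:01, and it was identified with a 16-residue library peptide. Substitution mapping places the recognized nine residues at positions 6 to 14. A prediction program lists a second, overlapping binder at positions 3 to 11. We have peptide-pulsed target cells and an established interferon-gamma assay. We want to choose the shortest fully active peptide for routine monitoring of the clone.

The first decision is whether to retain sequence ahead of position 6. That matters for MHC class II, whose groove is open at both ends. There, native residues as far as four positions before the core can add severalfold to potency, so they are kept by default even if they overlap another register.

HLA-A*02:01 is a class I molecule. Its groove is closed at the ends, and it normally holds the peptide's free amino terminus in a conserved pocket. An upstream extension usually has to be removed before the peptide binds well. We will therefore use ordinary minimal epitope mapping.

1. We will order positions 6 to 14 with a free amino terminus and a free carboxyl terminus. This is the expected final reagent.
2. We will also order positions 5 to 14, 6 to 15, 7 to 14 and 6 to 13 to confirm the boundaries. The parent and positions 3 to 11 will be included for comparison. All will have matching terminal chemistry and verified concentrations.
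3. We will pulse one batch of targets with serial dilutions of each peptide, wash them, and add a fixed number of T cells. Unpulsed targets will provide the background, and doses will extend to a plateau where possible.
4. We will fit each curve as response = baseline + (maximum − baseline) × dose / (EC50 + dose). A curve without a plateau will be reported as incomplete.
5. We will repeat the titration on three separate days, comparing EC50 and maximum within each run.
6. We will select the shortest peptide whose potency and maximum are as good as the best in the panel.

The parent may look weaker because it needs processing, so matching it is not sufficient. If positions 6 to 14 meet the selection rule, we will adopt that nine-residue peptide without any added flank.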